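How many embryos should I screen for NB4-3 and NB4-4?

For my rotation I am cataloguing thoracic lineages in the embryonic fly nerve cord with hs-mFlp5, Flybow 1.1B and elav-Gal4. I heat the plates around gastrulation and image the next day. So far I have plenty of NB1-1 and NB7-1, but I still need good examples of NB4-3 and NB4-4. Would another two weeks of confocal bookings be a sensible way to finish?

**Best answer:** Change the age at which you shock before booking more time. Both of your targets delaminate late. You might expect them to inherit a color switched in the neuroectoderm, but recombination apparently takes place in neuroblasts that have already delaminated. Your schedule will mostly give you more of what you have.

Let flies lay for an hour at 25°C and give this fresh batch its only shock at stage 11, around 6–7 hours after laying. Begin with 28 minutes in a 37°C bath, with the plates sealed. Leave them at 14.5°C for 20 hours to limit further switching, brighten the signal with 2 hours at 25°C, and image at stages 16–17.

Continue taking early lineages from batches shocked at stages 5–8. Even there, don't reject an NB1-1 clone for lacking aCC and pCC, since the first division often precedes the switch. Compare cluster position and the remaining axons with DiI references.

These windows haven't been shown to be optimal. Log your hits per batch, and shift toward a target's delamination time if it remains rare.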